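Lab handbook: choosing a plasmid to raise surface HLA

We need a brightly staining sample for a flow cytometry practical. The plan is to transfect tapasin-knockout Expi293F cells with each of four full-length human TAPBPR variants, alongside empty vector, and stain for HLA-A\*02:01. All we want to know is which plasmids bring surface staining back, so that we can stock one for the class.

This comparison misleads when rescue is taken as evidence of peptide editing, because overexpressed intracellular TAPBPR rescues even with the TN6 mutation, which disrupts binding to folded MHC-I. Here surface staining is itself the goal, so empty vector provides the right comparison whatever the mechanism.

1. Transfect replicate cultures from one flask with equal amounts of each plasmid or empty vector, so that cell condition and DNA dose are comparable.
2. Stain intact cells for HLA-A2 after 24 hours, and add a viability dye, because dead cells bind antibody nonspecifically.
3. Record live single cells with fixed settings and gates, so that intensities can be compared across tubes.
4. Subtract the empty-vector median fluorescence from each variant's median, because the knockout retains some surface HLA. Inspect the histograms too, since untransfected cells can hide a bright subset.
5. Repeat on another day, because transfection efficiency varies and the class needs a dependable sample.

Stock the ordinary full-length plasmid that gives the largest consistent increase over empty vector.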